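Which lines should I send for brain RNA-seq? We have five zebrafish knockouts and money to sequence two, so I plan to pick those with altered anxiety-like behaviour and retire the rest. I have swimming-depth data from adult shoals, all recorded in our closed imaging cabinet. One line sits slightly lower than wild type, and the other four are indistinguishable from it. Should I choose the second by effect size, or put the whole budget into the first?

Don't choose or retire anything yet. A cabinet can abolish severe bottom-dwelling, so your strongest line could be among those four. Normal wild types offer no reassurance, since they may ignore the change of setting.

Run all five with controls, using fresh shoals, both in the cabinet and uncovered mid-room, keeping the tank and water depth constant. Score all three vertical thirds, because some mutants surface only when enclosed. Calculate mutant minus wild type per setting, with shoals as replicates, and shortlist clear effects in either. How often masking occurs is unknown.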